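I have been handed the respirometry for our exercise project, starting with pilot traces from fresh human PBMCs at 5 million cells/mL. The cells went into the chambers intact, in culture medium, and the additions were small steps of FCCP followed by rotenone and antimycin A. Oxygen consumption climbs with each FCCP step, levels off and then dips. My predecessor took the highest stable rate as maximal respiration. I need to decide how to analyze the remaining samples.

I should keep taking the highest stable FCCP rate and subtract the residual after rotenone and antimycin A. A titration peak does mislead in PBMCs when it is used to choose a digitonin dose, because the amount giving the fastest respiration on succinate and ADP later pushes uncoupled capacity below ADP-stimulated capacity. My cells are intact and never meet digitonin, so I have no detergent dose to validate. The final dip is ordinary inhibition by excess FCCP and shows that the maximum was bracketed. I will titrate the remaining samples the same way.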